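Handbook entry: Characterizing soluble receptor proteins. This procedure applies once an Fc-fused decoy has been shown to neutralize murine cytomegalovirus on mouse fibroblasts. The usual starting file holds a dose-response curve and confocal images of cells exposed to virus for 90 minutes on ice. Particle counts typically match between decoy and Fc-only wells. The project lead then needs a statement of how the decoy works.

Those matching counts all come from chilled cells. Cytomegaloviruses attach in stages, and cold assays can register loose tethering while missing firmer receptor binding. Warm cells might retain only half as much treated virus.

1. Incubate dual-labeled virus with buffer, neutralizing decoy or Fc alone for two hours at 37°C. Use each mixture for cold binding, warm binding and infection, so that results are comparable.
2. Always include the warm arm, because it tests stable attachment. Apply virus at 37°C for 20 minutes, change to medium with the same treatment, and fix after another 100 minutes.
3. Count every cell-associated particle. Protease stripping would discard attached virus.
4. Record the fraction of capsids without envelope label, which distinguishes penetration from retention.
5. Express both measurements relative to control. Reduced retention suggests an attachment defect. Reserve "post-attachment" for normal binding at both temperatures.
6. Sample earlier times if counts fall, since degradation also removes signal.

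The temperature effect rests on one inhibitor, so let these measurements decide whether it applies to yours.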